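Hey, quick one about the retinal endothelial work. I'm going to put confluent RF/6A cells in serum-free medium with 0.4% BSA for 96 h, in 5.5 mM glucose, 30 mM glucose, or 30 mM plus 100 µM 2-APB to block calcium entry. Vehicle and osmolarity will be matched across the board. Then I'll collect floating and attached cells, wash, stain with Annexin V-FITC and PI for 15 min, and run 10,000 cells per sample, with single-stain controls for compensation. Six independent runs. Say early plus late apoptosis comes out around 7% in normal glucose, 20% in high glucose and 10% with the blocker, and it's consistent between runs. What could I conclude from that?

I picture these cells spending four days without serum, with the controls also drawing down a smaller glucose supply if they are not fed. That could stress them, but it would tend to raise control death and narrow the gap. With only 7% staining, the controls seem to be coping, and matched osmolarity removes the obvious alternative explanation for the high-glucose effect.

Next they are detached, washed and left in stain. Rough harvesting can damage membranes and create Annexin-positive cells, but the controls put a ceiling of about 7% on that background. Handling would have to injure an extra 13% selectively in high glucose, and largely spare the blocker group, which seems unlikely with gentle, prompt processing. Collecting floaters retains the cells that died and detached. The blocker is washed away, and Annexin binding uses calcium in the staining buffer, so blocked entry should not hide cells that already expose phosphatidylserine.

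What the treated cells experience for those 96 h is broader than reduced calcium entry, however. At 100 µM, 2-APB also affects IP3 receptors, several TRP channels and gap junctions. Any of these could plausibly contribute to protection. That limits the mechanism I can claim, although the protection itself would stand.

I would conclude that high glucose roughly triples apoptosis, as scored by Annexin V and PI, in serum-deprived RF/6A cells, independently of osmolarity, and that 2-APB prevents about three quarters of the excess, or 10 of the 13 percentage points. This is consistent with calcium entry contributing to the death. To assign it specifically to store-operated entry, I would want the same protection from STIM1 or Orai1 knockdown or a more selective inhibitor.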